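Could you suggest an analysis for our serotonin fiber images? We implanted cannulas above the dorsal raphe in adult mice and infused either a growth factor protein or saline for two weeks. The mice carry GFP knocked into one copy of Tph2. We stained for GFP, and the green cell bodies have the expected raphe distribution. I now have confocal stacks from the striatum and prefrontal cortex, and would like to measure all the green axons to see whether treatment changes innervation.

You can go ahead and measure them all. What settles this is the source of your GFP, which is the endogenous Tph2 locus. The label follows the gene for the enzyme that brain neurons use to make serotonin.

My answer would differ for GFP delivered by a Cre-dependent virus. Such vectors enter many kinds of raphe cell and sometimes express without Cre, so even a convincing injection site can send out non-serotonergic green axons. Those experiments need serotonin transporter and serotonin staining in every terminal field. Your infusions contained no vector, so that source of stray labeling is absent.

Have someone code the files, then outline each region using anatomical landmarks. Sample the same depth range throughout and trace GFP fibers with one set of criteria. Calculate axon length per unit volume, average the stacks within each mouse, and compare treated animals with saline controls. Length is a better readout than total fluorescence, since brightness also depends on how strongly the reporter is expressed.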